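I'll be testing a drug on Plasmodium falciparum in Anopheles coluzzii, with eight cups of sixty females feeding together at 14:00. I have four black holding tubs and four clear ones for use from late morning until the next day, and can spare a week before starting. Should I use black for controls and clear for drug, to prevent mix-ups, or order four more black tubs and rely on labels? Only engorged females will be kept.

Best answer: Your coding scheme changes the animals' surroundings along with their label. Anything used to tell groups apart is a second treatment if the subjects can experience it. It is easy to assume that a small difference could only affect appetite, and that dropping the poor feeders cancels it, but that leaves every other route to the outcome open.

Black tubs would keep the controls dark, while clear ones would leave the drug group lit. The controls would tend to be more heavily infected whatever the drug did, and you might spend months pursuing blocking that came from the plastic.

Order the extra tubs. In An. coluzzii, a dark spell from a few hours before the infectious meal until the next morning increases both the proportion infected and the oocyst count. It does so even when the females feed at the same hour and take similar amounts of blood. How it works is unknown, as is the stage that matters most, so covering only the feed isn't a dependable fix.

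Check that the tubs are opaque, close all eight at 11:00, feed every cup under foil, and close them again for about 18 hours. Confirm that temperature and humidity match inside, then resume 12:12 lighting for all.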